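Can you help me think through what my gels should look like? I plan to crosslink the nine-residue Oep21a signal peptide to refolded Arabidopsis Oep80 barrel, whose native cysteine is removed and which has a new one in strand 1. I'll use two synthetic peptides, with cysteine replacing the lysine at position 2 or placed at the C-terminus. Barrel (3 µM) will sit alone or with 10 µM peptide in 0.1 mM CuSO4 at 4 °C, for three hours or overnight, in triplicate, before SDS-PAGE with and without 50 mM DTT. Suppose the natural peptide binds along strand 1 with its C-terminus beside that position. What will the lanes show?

Let's draw strand 1 with the peptide lying alongside it. The C-terminal cysteine sits beside the barrel's cysteine, while position 2 is about seven residues away, roughly 20 Å or more in an extended strand. Only the first arrangement can form a disulfide in the bound pose.

We should ask whether the substitutions change binding, since replacing the lysine might weaken that peptide and mimic an orientation effect. But one polar side chain is unlikely to dominate an interaction based on backbone pairing and hydrophobic contacts, and under our assumed orientation that peptide is already the poor crosslinker. To erase the contrast, the C-terminal cysteine would have to cripple binding. That is possible if it displaces an important terminal contact, but a change at the very end usually leaves the pairing intact, and covalent capture tolerates weak affinity.

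Next, could copper simply trap random collisions? Some will be caught, especially overnight. However, a bound cysteine has an effective local concentration far above 10 µM, and copper also consumes free peptide as disulfide dimers, which limits the background. We should therefore expect a preference, probably clearest at three hours, without complete conversion.

Finally, we are adding only about 1 kDa to a barrel of roughly 35 to 40 kDa. That is a small but resolvable shift on a long run, provided we denature all samples identically and load barrel alone next door.

Without DTT, then, barrel alone should give the monomer band, perhaps with some disulfide dimer near 75 kDa. The C-terminal cysteine peptide should add a clear band just above the monomer, making a close doublet. The position 2 peptide should resemble barrel alone, with at most a weaker adduct. With 50 mM DTT, adducts and dimers should collapse to the monomer, and free peptide will run at the front.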